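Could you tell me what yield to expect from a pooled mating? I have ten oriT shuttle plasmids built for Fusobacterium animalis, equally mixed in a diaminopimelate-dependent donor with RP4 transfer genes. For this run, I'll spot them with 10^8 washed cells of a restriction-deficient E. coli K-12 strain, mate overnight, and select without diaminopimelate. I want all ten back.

A pool, a modest cell number and no recipient conditioning can add up to missing constructs. For that to happen, though, successful transfers must be scarce relative to the size of the pool. They are scarce when F. animalis receives the plasmids: at 10^-8 to 10^-7 per cell, your input would give only one to ten. There you would scale up and try 15 minutes in 12% ethanol followed by a wash, which helps one strain about fourfold for unknown reasons.

Your recipient, however, is laboratory E. coli, which accepts RP4-mobilised plasmids readily. Even one transfer per thousand cells would give 100,000, and ten constructs need only about 53. Expect all ten, and crowded plates if you spread the mixture undiluted. Mate the washed cells as planned, plate serial dilutions, and pick isolated colonies.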